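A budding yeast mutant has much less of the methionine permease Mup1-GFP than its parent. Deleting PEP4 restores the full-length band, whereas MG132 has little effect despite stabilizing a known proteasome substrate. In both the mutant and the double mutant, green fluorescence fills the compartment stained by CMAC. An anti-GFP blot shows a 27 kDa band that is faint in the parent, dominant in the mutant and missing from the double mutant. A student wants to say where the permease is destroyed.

**1. The green signal lies inside the vacuole. Why does that matter?**

It shows that the permease reaches the compartment where Pep4 works. Restored abundance alone can mislead, especially when a soluble, nutrient-regulated protein recovers in the cytoplasm. In that case, deleting PEP4 might have altered the signaling that destabilizes the protein, although this explanation is untested. Here the protein collects in the lumen, so that concern does not apply.

**2. What does the 27 kDa band add?**

GFP resists vacuolar proteases and survives after the attached permease is digested. Its release shows that the fusion is broken down in cells that retain Pep4. To quantify this, calculate free GFP / (free GFP + full-length fusion) for each lane. The fraction rises in the mutant and falls without Pep4, as expected for a direct substrate.

**3. What should the student conclude?**

The usual reading is correct, and no further experiment is needed to support it. The student can write: "In the mutant, Mup1-GFP is delivered to the vacuole and degraded there in a Pep4-dependent manner."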